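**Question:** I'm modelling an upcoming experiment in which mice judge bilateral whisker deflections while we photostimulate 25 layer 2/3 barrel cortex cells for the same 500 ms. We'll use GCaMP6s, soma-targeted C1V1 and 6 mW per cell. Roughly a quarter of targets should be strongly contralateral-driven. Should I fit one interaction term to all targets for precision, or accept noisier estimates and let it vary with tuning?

**Best answer:** A shared term assumes your cells are interchangeable. If some don't show the effect, they drag the estimate toward zero while being assigned an effect they lack. Rubber-hand questionnaires suffer from this: with the real hand visible, using the wrong-sided dummy reduces ownership but barely alters duplicated touch, so a merged rating can miss the change.

Your single term would put the driven quarter too low and everyone else somewhat too high.

Let it vary. Well-driven cells reach approximately light response plus whisker response, whereas untuned and ipsilateral-preferring cells come in about 0.1 ΔF/F lower. Label cells from held-out trials, start the terms at zero and −0.1 respectively, and refine them with interleaved light, whisker, combined and blank trials.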